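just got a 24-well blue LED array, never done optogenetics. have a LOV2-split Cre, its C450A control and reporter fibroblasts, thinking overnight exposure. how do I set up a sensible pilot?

Start with a range of pulsed exposures, since continuous overnight light can heat and damage cells. Recombination is permanent, so a few hours may be plenty.

- Seed cells to reach about 70% confluence at transfection, include a red or far-red marker distinct from your reporter, and illuminate 24 hours later.
- Try about 1 mW/cm² at the cells, measured with a borrowed power meter, for 20 seconds every two minutes. Compare 0, 1, 4 and 16 hours in triplicate.
- Run C450A at every exposure too. Hours of continuous blue light at this intensity can push it into the lit state, probably by photoreducing its flavin. Whether pulses do this in split Cre is uncertain, so trust it as a light-insensitive control only where it matches its dark value.
- Run reporter-only cells in darkness and at the longest exposure. Add constitutive Cre to confirm the reporter works.
- Put dark controls on a separate plate, loosely wrapped in foil, and handle everything under red light after transfection. Black-walled plates limit spill between wells.
- Read the percentage of transfected cells that are reporter-positive, plus viability, 48 hours after illumination starts.

Beforehand, run the array in the incubator with medium alone, and reduce the duty cycle if wells warm by more than about 0.5 °C.

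Choose the shortest exposure giving good separation from darkness and from C450A. If dark background is high, use less DNA. If induction is weak but constitutive Cre works, pulse more often, then raise the intensity. Avoid early peeks in the GFP channel, which can activate LOV2.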